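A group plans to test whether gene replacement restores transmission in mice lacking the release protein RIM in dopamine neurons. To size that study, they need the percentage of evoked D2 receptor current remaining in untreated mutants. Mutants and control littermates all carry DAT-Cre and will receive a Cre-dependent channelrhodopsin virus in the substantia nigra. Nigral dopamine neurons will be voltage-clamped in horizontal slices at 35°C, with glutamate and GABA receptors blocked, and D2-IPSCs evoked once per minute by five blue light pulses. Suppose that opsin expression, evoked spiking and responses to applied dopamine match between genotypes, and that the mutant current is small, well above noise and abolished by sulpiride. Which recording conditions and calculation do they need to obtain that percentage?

The group needs a baseline for sizing a rescue experiment. Both genotypes carry DAT-Cre, and opsin expression, spiking and dopamine sensitivity match, so the straightforward calculation is the mutant current divided by the control current under the stated conditions.

If that ratio were measured well and still misled them, the likeliest cause would be the stimulus. Channelrhodopsin depolarizes dendrites directly and admits some calcium, so part of the small mutant current might reflect release that needs no action potential. Recording in tetrodotoxin would address that, and it would matter for a claim about how much spike-driven release survives without RIM.

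Here, though, the quantity wanted is the evoked D2 current that untreated mutants produce in the assay against which treatment will be judged. Any spike-independent component belongs to that baseline and should also be present in treated animals. Subtracting it would size the study on a different endpoint. Similarly, five pulses may recruit proportionally more release in mutants than one would, but that only makes the percentage specific to this train.

The recorded cell probably expresses the opsin, so its own photocurrent could also intrude. That current is inward and should decay largely before the slow outward IPSC peaks, and abolition by sulpiride identifies the measured response as D2-mediated. Noise is unlikely to inflate a peak that stands well above it. Matched responses to applied dopamine argue against a postsynaptic difference, and a minute between trains should allow adequate recovery.

They should therefore record as planned, at 35°C with glutamate and GABA receptors blocked and five pulses once per minute, using the same light settings, internal solution and holding potential, near −60 mV, in both genotypes. No additional drug condition is needed. They should average baseline-subtracted peak amplitudes within each cell and then within each mouse, and take 100 times the mutant mean divided by the control mean, with variation between mice supplying the uncertainty and the power calculation. The one precaution is to keep this same stimulus in the rescue study. I am fairly confident that this gives the percentage they need.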